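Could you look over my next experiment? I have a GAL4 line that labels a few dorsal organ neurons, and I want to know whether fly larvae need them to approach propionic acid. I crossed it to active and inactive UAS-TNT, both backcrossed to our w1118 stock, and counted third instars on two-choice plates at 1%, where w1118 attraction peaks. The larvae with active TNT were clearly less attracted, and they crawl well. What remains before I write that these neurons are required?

You need to test active TNT without the driver. That strain can apparently weaken attraction by itself, even after backcrossing and at a dose that saturates the wild-type response. Inactive TNT cannot reveal this, and good crawling does not exclude a sensory defect. The evidence comes from one odorant and assay, so check your own stocks.

Cross each TNT line to w1118. Pilot those larvae and your driver with inactive TNT at several doses, including 1% and 5%. Fix the lowest dose at which all three are strongly and similarly attracted. Keep 1% if it passes.

Then run all four genotypes together, with about 20 plates of 50 larvae each. Score each plate as (odor count − solvent count)/(odor count + solvent count). Fit a driver by TNT form ANOVA, and require silenced larvae to fall below both active TNT alone and driver with inactive TNT in post-hoc tests. Check an unrelated driver too.

Your claim will cover only that dose. For now, report just a difference between genotypes.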